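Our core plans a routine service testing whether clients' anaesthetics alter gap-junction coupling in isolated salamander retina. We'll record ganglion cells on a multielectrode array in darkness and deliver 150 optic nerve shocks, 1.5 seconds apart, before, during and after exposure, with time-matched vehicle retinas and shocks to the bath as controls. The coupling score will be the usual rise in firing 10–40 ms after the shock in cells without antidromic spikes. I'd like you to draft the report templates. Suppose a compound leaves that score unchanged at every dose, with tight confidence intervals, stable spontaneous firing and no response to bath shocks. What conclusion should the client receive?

Your score registers extra spikes shortly after an optic nerve shock in cells where you detected no antidromic spike. Current spreading through gap junctions from activated neighbours can produce those spikes, but an unchanged score speaks to coupling only if the score depends on that route.

Your controls dispose of several alternatives. Silent bath shocks argue against direct stimulation by stray current, vehicle retinas account for drift, and stable spontaneous firing makes a large compensating change in excitability unlikely. Tight intervals exclude a substantial change in the score hidden by noise.

However, anything else carried by the nerve would pass all those checks. Shocks could recruit centrifugal fibres or ganglion cell axon collaterals, which could excite other cells through chemical synapses within 10–40 ms. I do not know how much either contributes in your preparation. Slow or intermittent antidromic spikes that escape classification could also fall in that window. If these routes supply much of the response, an anaesthetic could close gap junctions and leave your score nearly intact at every dose. Nothing in the design yet shows that the score falls when junctions close.

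Before issuing coupling verdicts, I would therefore validate the assay in two ways. Check that the response persists when chemical transmission is blocked, and that a gap-junction blocker such as meclofenamic acid suppresses it in your normal medium while antidromic spikes remain intact. That last condition matters because these blockers can also depress excitability.

Until then, the risk of falsely clearing a compound is too substantial for a template saying "no effect on coupling". Your client should receive this: "The compound did not measurably alter short-latency firing evoked by optic nerve stimulation at the concentrations tested, within the intervals shown. The dependence of this response on gap junctions has not been established in our preparation, so an effect on coupling cannot be excluded."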